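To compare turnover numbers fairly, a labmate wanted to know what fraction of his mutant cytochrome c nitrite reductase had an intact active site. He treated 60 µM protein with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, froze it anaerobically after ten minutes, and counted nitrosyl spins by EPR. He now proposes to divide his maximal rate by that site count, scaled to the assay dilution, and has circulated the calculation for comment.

A nitrosyl signal reflects the balance between formation and NO loss at the moment of freezing. It counts intact sites only if they are all occupied. In a leaky mutant, repeated turnover spends the two equivalents of dye, leaving perhaps a third to a half of those sites filled. His turnover number could therefore be two or three times too high.

Ten minutes may also be far too short. Formation can be slow, apparently because it depends on departure of the proximal ligand. The completed fraction is 1 − 2^(−t/t½), only a fifth if the half-life is 30 minutes.

He should remake the mixture in duplicate, wait 30 minutes and freeze one tube. To the other he should add about 30 equivalents of diethylamine NONOate (1.8 mM), from an anaerobic 20 mM alkaline stock. The liberated NO refills vacant sites. That tube should stand capped for 60 minutes before freezing.

The signal should grow with little change in shape. Full occupancy is not assured for every mutant, so he should confirm that more donor and time add nothing before using the dilution-corrected count.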